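When a blocker abolishes a response, whose response was it? In the funnel that collects urine from the mouse kidney, isradipine extinguishes detectable calcium waves while its relative nicardipine spares them. Both target L-type calcium channels, but isradipine also inhibits T-type channels, which possibly explains some of its effect.

In neurons, S0859 is sold to inhibit sodium-bicarbonate transport, yet can eliminate responses at inhibitory GABA-A receptors within minutes. Altered circuit activity may reflect either action. With both drugs, the advertised target risks inheriting another target's contribution.

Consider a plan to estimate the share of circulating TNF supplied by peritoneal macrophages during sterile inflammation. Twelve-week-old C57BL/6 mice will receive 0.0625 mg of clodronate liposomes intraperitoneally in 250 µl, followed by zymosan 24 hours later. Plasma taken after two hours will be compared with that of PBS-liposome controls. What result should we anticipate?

The share is being calculated from a single intervention, so every source it silences will enter the total. Cavity macrophages are the advertised target, while Kupffer cells, which also make TNF, stand where the T-type channels and GABA-A receptors stood. TNF will probably fall, and any lost liver output will enlarge the cavity's apparent share. Here the overlap comes from drainage through lymph into blood, so the checks must cover other organs.

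Expect a cavity stripped of resident macrophages with no overt neutrophilia before stimulation, but also a liver missing most Kupffer cells, and probably a partly depleted omentum. Postponing the challenge lets TIM4-negative replacements restore numbers without restoring the original population.

Measure macrophage totals and TIM4-positive fractions in all three sites at 24 hours and endpoint. To test the cavity's role, return 100,000–200,000 congenic cavity macrophages on day eight, verify their location, and challenge all groups afterwards.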